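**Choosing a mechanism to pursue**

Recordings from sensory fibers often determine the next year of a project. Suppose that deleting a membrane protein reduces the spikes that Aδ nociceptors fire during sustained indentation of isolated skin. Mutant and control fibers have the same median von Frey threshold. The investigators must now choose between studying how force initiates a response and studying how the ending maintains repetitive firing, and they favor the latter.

Remeasure threshold with a continuous force ramp before committing to either project. Adjacent filaments commonly differ by a factor of 1.5 to 2.5, and every threshold is rounded upward to an available force. Matching medians can therefore conceal a substantial loss of sensitivity, which could itself account for the missing spikes.

Position a feedback-controlled probe at the most sensitive point of the receptive field. Begin with 0 to 100 mN over 10 seconds, slowing the rise if pilot fibers fire almost at once, and then use one rate and tip for both genotypes. Threshold is the measured force at the first evoked spike. Silent fibers count as above the maximum. Regard threshold as preserved only when the confidence interval for the genotype difference excludes a meaningful change.

Next, plot the step responses against force minus each fiber's threshold. Curves that converge point toward response initiation, whereas a persistently shallower mutant curve supports work on firing gain.

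The advantage of ramps rests on indirect evidence. Applying both methods to the same fibers, without pooling the values, provides a check.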